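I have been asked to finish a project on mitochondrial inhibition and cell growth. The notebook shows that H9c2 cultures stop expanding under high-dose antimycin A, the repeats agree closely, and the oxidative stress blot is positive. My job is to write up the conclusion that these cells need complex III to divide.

Before writing, I need the lot numbers. Antimycin is a fermentation mixture, and one lot can halt these cells while others barely slow them, even with matching peroxiredoxin hyperoxidation. Neither tight repeats nor excess drug excludes that.

I will run about three lots, from two or more suppliers, beside vehicle in every experiment, measuring cell counts and oxygen consumption across doses. Each lot gets its own result. The claim stands only if all arrest growth when respiration is blocked. Continued division under a sustained block would mean inhibition alone is insufficient here.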